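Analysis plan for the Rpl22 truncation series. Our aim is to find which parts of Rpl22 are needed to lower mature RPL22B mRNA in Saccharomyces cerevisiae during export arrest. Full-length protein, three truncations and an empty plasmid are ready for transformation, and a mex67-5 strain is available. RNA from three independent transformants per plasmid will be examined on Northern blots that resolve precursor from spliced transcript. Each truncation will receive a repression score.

Scores will come from a mex67-5 rrp6Δ background. Arresting export can let the nuclear exosome consume mature RPL22B without any added Rpl22, which would flatten the differences we seek. Wild type, mex67-5 and rrp6Δ will accompany it.

Cultures grown at 25°C will be sampled and then split, with half moved to 37°C. Shift length will be set beforehand from empty-plasmid samples spanning 15 to 120 minutes. We will use the shortest shift that clears most old message while leaving a strong spliced band, since heat itself can lower ribosomal protein transcripts.

Each score equals 1 − S(construct)/S(empty plasmid), where S is the spliced band divided by SCR1 at the same genotype, temperature and time. Baseline scores will show repression that preceded arrest. Precursor will be reported separately, because decay affects both forms.

Because the rescue is thinly documented and inconsistent across laboratories, scoring depends on three checks. Hybridisation in situ must show retention, RRP6 loss must increase the arrested control, and full-length Rpl22 must decrease it. Blots with a barely visible control will not be scored.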